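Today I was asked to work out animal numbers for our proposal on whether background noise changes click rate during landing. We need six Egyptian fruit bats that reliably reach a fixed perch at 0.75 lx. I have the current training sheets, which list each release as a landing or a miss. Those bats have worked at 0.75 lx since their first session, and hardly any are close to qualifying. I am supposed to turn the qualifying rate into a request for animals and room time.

Sheets like these arise from two things together: a bat has to learn where the perch is, and then it has to fly there. Dim light can block the first while permitting the second, perhaps because this species memorizes a room by sight. Our poor rate may therefore describe our training conditions. Dividing six by it would inflate the request and might still leave us short.

I will budget for a different sequence. The bats will explore at about 28 lx, with the perch in its permanent place and unreachable food elsewhere to control for odor. They will then fly from varied release points, resting three minutes after landings, until they score 80% on two days in a row. Next they must repeat that score at 0.75 lx in the unchanged room, with landings after circling included. Noise trials come afterward.

The evidence is too sparse to promise a yield or duration. I will put our present bats through both stages, then divide six by the fraction that qualifies, allowing a generous margin for uncertainty.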